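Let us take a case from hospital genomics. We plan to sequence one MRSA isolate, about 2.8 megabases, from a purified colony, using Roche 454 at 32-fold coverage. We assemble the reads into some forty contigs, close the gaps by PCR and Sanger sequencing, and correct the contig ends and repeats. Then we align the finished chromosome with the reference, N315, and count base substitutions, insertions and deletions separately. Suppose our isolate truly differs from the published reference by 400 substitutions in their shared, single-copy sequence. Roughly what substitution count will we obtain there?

Let's write our observed count as 400, plus false substitutions, minus real ones missed, and put sizes on those two corrections.

The natural worry is that 2.8 million bases offer many chances for error. A consensus substitution error rate of one in ten thousand would add 280 false calls and badly distort the result. Even one in a hundred thousand would add 28. But we need to ask what errors 454 makes. Its main weakness is judging the length of homopolymer runs, which produces insertions and deletions, and we are counting those separately. Its raw substitution rate is roughly one in a thousand or lower, and at 32-fold coverage a false call generally needs most reads to agree on the same wrong base. Random errors almost never manage that. What survives comes from thinly covered patches or awkward alignments beside homopolymers, plausibly a handful to a few tens of sites. The AT-rich genome gives us plenty of homopolymers, but these mainly inflate the indel list.

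Next, could assembly mistakes create or hide differences? Collapsed repeats and poor contig ends can produce clusters of false substitutions. We have corrected those regions, closed the gaps by Sanger sequencing, and restricted this count to shared, single-copy sequence. Nearly every true site should therefore be covered and aligned properly, leaving very few missed. Any errors in the published N315 sequence are already included in our 400, because we defined the difference against that sequence.

So we should obtain about 400 substitutions, perhaps slightly more, with an error likely within a few percent. We can take that count essentially at face value, while checking single-base indels in homopolymers by Sanger sequencing before believing any apparent frameshift.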